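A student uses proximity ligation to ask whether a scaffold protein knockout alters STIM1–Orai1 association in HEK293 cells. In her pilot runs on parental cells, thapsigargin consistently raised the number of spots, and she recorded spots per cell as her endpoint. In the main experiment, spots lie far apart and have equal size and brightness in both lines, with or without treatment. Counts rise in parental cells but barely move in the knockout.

**1. When can counting mislead in this assay, and does that apply here?**

It can mislead when store depletion clusters the proteins and spots grow without multiplying. A flat count may then conceal a change in association. Her spots stay separate and keep their size and brightness in every group, so that concern does not apply.

**2. How should she analyse and interpret the images?**

She should count spots per cell with a single threshold for each experiment, calculate the thapsigargin response within each line, and compare those responses across independent experiments. A reproducibly smaller rise in the knockout supports the ordinary conclusion that losing the scaffold reduces the induced proximity of STIM1 and Orai1.

**3. Could another lab simply adopt her endpoint?**

It should check first. Some labs see more spots after depletion and others mainly see larger ones, for reasons that have not been tested. That lab should compare count, area and intensity in its own positive and negative controls before choosing. Her pilot already supports counting in her system.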